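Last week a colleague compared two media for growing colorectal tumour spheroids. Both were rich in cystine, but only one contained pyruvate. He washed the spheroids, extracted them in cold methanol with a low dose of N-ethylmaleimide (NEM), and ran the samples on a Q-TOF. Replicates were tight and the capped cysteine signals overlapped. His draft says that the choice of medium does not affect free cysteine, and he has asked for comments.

Extract fresh spheroids without NEM and compare 1DC and 3GC, the irreversible products of cysteine reacting with triose phosphates during culture. Use 80% methanol, normalise to cell volume and labelled standards, and report fold changes. Even gentle capping pulls cysteine out of its reversible pyruvate adduct, so the overlapping signals reflect free and bound cysteine together and could conceal a substantial decrease. Lower conjugates would point to less free cysteine, provided triose phosphates and export are unchanged. These markers are not established in spheroids, so first check that they track medium cystine.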